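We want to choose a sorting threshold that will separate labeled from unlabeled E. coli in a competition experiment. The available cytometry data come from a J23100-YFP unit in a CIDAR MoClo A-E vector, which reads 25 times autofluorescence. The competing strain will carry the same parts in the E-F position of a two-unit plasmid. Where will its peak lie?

Measured brightness is autofluorescence plus reporter signal, so at B times autofluorescence the reporter contributes B - 1. Polymerase contacts the four-base scar upstream of the promoter, so changing it divides only that contribution by some factor f, giving 1 + (B - 1)/f. For J23100 moving from A to E, expect f near twelve. The peak falls from 25 to about 3, undermining a threshold based on today's data. Designed spacers are unreliable, so keep A, or screen random 36-base spacers in the worst junction for the original brightness. Measure before gating.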